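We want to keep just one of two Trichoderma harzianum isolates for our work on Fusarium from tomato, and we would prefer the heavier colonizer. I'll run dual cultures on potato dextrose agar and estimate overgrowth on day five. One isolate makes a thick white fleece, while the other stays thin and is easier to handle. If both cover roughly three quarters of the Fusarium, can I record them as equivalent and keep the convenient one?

Please hold on to both for now. That result would show similar surface spread, but looking down on a plate measures neither the depth of the fleece nor growth inside the colony. In T. guizhouense, a thicker strain can colonize more heavily with no visible gain in coverage. The evidence is limited, so treat this as a possibility to test in your isolates.

Prepare three or four plates of each. On day five, photograph them and measure coverage with software, which might separate them where your eye cannot. Next, cut out the complete Fusarium colony, keeping all the Trichoderma on it, and extract the DNA. Use a validated absolute qPCR with Trichoderma-specific primers to obtain copies per colony from known standards. You will lose these cultures, so grow spares.

Copies aren't necessarily living hyphae. Should the higher count coincide with sporulation, repeat with an earlier harvest.

If both measures match, keep the convenient isolate. If one consistently yields more DNA, even before sporulation, keep that one and record both measures.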